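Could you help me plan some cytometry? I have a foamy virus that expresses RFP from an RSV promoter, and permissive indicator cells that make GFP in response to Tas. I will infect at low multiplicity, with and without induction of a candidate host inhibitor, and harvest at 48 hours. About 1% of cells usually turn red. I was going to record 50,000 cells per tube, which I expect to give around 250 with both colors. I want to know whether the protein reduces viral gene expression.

Your estimate assumes that half the red cells will turn green. Plan on a tenth, which leaves about 50 events before any inhibition. Tas has to start from a weak internal promoter, whereas RSV can drive RFP from silent or defective genomes.

1. Keep this virus for your question. A marker linked to Tas by a 2A peptide reveals only cells already making Tas. Inhibition would lower its titer while leaving the overlap high.

2. Run a low-multiplicity pilot for each condition. Measure f, the fraction of cells that are red, and p, the fraction of red cells that are green. The starting value of 0.1 rests on one construct, cell line and time point, so replace it with yours.

3. Choose k, the number of double-positive events. The relative standard error of p is about sqrt((1 − p)/k), so 400 gives roughly 5%.

4. Collect N = k/(f × p) cells, sizing each condition separately. At f = 0.01 and p = 0.1, that is 400,000. If induction brings p down to 0.01, you need four million, and more if f also falls.

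5. Report both the RFP titer and p. An inhibitor of the internal promoter can cut p sharply while changing this titer only modestly.

6. Test the indicator with an unrelated vector that constitutively expresses linked RFP and Tas. Most red cells should turn green, although this may supply more Tas than infection does.

7. Check for reduced integration by counting drug-resistant colonies from a single-cycle vector with a constitutive resistance gene. Include an integrase inhibitor control.

8. Exclude secondary spread by confirming that adding the integrase inhibitor at 24 hours leaves the 48-hour result unchanged.

Finally, do not describe the red-only cells as latent unless you can reactivate them. Defective genomes or effects of the inserted cassette would look the same.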